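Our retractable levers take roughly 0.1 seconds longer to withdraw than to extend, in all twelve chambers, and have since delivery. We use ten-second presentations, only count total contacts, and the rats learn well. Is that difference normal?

Yes, a difference that small is normal, and there is nothing to fix. Retractable levers often move at slightly different speeds in the two directions because the forces differ. In some designs, for example, one stroke is powered and the other relies on a spring. Seeing the same lag in all twelve chambers since delivery points to the design, whereas wear or dirt would usually affect individual levers and worsen over time.

It won't affect your conclusions either. An extra 0.1 seconds is just 1% of a ten-second presentation, and the lever is moving out of reach for part of that time. A rat might occasionally squeeze in one last contact, but every animal has the same opportunity, and yours are learning well. Keep your program as it is, which also keeps new cohorts comparable with earlier ones. In your methods, describing the presentations as ten seconds long is enough.

The lag would only be worth measuring precisely if you later aligned neural recordings to lever movement or used presentations lasting a second or less. For your current experiments, carry on with your usual cleaning, and service a lever only if it starts sticking, fails to retract fully or becomes noticeably slower than the others.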